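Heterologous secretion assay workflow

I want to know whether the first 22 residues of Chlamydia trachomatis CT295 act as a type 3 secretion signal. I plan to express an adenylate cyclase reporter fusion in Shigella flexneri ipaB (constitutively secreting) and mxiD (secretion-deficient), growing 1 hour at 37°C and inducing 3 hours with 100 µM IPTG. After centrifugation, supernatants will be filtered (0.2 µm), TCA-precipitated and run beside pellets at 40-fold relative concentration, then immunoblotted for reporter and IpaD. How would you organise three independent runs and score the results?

I'll start with what the loading does to the signal. At 40-fold relative concentration, equal supernatant and pellet bands mean that only about 2.5% of the reporter is outside, assuming good recovery. Lysis of 0.1% of cells would give a band 4% as strong as the pellet, and 1% would give about 40%. Filtration won't remove that released protein, so a faint band alone tells me little.

However, I expect little lysis in a four-hour culture, and ordinary leakage should also appear in mxiD, where both reporter and IpaD ought to stay inside. To mislead me, lysis would have to be substantially greater in ipaB. That is less likely if growth and expression are similar, and I can check it on the same membrane by probing for a cytoplasmic protein such as CRP.

I'd do three runs on separate days from fresh colonies, processing both strains together at matched starting density. I'd record harvest density, normalise loading to it, and put all four pellet and supernatant samples on one gel. Exposures need to be unsaturated, especially for concentrated IpaD. Reporter without the CT295 residues is a useful negative if it hasn't already been checked in these strains.

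I'd accept a run when intact fusion is expressed in both strains, IpaD is clearly released by ipaB but retained by mxiD, and the cytoplasmic marker is essentially confined to pellets. From band intensities S and P, I'd calculate the apparent secreted fraction as (S/40)/(P + S/40). I'd score positive when reporter release from ipaB clearly exceeds both its release from mxiD and that of the marker, negative when it stays in the pellet despite IpaD secretion, and inconclusive when both strains release it similarly. Three concordant positives would show that these 22 residues suffice as a type 3 secretion signal in Shigella.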